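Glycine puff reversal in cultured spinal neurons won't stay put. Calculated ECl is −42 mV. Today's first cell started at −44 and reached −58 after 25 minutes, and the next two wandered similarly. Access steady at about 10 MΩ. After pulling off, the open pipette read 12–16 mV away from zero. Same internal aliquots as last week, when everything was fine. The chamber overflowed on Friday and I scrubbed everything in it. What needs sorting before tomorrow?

Sort out the bath reference first. Scrubbing probably stripped its silver chloride coating, leaving its potential free to drift. Your 12 to 16 mV offset matches the 14 mV shift, so the true reversal has probably stayed put.

1. Replace the reference, or clean the wire and rechloride it in bleach for 15 to 30 minutes until evenly dark, then rinse well. If it's a pellet, swap in a new one. Rechloride the pipette wire too.
2. Clean up any remaining overflow, the next likeliest cause. Salt or moisture can create a second path to ground, so wipe the chamber underside, stage and ground connector with distilled water and dry them. Keep bare silver and solder out of the bath.
3. If you use an agar bridge, make a fresh one.
4. Zero an open pipette in the running bath and watch it in current clamp, with no current injected, for 30 minutes. You want no more than 1 to 2 mV of drift. If it still wanders, swap the ground lead, then the holder, and check the headstage with the model cell.

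Exclude today's reversal values, since you can't assume the drift was linear and correct it afterwards. Tomorrow, log the offset after every cell and reject reversal measurements when it exceeds about 3 mV.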